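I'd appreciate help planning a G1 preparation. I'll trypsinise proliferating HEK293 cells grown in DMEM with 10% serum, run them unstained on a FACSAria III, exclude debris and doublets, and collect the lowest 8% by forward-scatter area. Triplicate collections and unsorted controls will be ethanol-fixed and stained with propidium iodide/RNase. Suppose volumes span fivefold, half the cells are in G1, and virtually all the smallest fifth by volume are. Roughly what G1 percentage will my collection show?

Let's start with what the gate sees. If we ranked cells by true volume, the lowest 8% would sit inside the smallest fifth and be nearly all G1. But forward-scatter area measures light deflected into a narrow range of angles. That depends on refractive index, internal structure, shape and collection optics as well as size, and it need not rise steadily with volume in cells this large.

How much scrambling would matter? A fivefold volume range is only about 1.7-fold in diameter, with most cells much closer together. Modest optical differences between trypsinised HEK293 cells can therefore reorder them substantially, and our bottom tail will include ordinary-sized cells that simply scatter weakly.

Now we can put numbers on it. The smallest fifth supplies 20 of the 50 G1 percentage points, leaving the other cells at 30/80, or about 38% G1. To reach 90% G1, we would need roughly four-fifths of our collection to come from that smallest fifth, which asks a lot of this signal. If scatter carried no size information, we would see 50%. If about half our collection were truly small, a plausible guess, we would see around 70%. Propidium iodide with RNase reports DNA independently of scatter, so the intruders will appear as S and G2/M cells.

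We should expect only partial enrichment, roughly 70% G1 and plausibly 60 to 80%, against 50% unsorted. The exact figure needs a pilot. There we should also try the lowest 8% by forward-scatter width, which reflects transit time and hence diameter more directly, and compare the fractions by DNA profile and, if available, Coulter volume.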